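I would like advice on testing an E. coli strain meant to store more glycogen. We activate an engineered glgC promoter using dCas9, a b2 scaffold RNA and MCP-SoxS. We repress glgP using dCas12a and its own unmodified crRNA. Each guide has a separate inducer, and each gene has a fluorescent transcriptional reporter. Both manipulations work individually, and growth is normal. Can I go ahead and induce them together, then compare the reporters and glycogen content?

The usual approach is to pair an activating scaffold RNA with an unmodified repressing guide, and its weakness appears when both must load into dCas9. A plain sgRNA then seems to crowd out the scaffold RNA, even without a target. The remedy in that case is to give both the same MS2 scaffold and repress from downstream of the promoter.

Your repressor, however, uses dCas12a. Its crRNA does not load into dCas9, and the b2 RNA does not load into dCas12a, so the guides have no common Cas protein to compete for. Keep both as they are and go ahead.

Grow replicate cultures with no inducer, each inducer separately and the two together. Sample at the same growth stage, subtract background fluorescence, and normalise the reporters and glycogen to biomass. Include your routine non-targeting crRNA control. Findings on guide interference vary from lab to lab, and this lets you confirm that crRNA induction leaves glgC activation intact. Then read the doubly induced cultures in the ordinary way, as the combined effect of raising glgC and lowering glgP.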